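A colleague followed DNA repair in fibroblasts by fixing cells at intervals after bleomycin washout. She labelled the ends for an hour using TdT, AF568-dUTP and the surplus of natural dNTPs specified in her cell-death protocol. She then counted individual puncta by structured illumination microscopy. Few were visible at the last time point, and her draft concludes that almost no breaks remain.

That conclusion needs better labelling, because an unlabelled break looks just like a repaired one. Natural dNTPs probably beat the cumbersome fluorescent nucleotide onto DNA ends, producing some wholly dye-free tails. Cell-death scoring tolerates this, but counting does not. She should stain spare coverslips for roughly 12 hours at 37 °C in a dark, moist chamber, using 50 µM dye-dUTP and 10 µM combined dNTPs. Support for these settings is only qualitative, so she should confirm on equally damaged replicates that further time or less dNTP adds no puncta above background.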